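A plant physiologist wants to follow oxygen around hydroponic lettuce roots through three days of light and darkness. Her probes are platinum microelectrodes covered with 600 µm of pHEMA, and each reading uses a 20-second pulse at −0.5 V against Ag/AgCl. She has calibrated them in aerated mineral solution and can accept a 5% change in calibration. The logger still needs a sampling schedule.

Current equals sensitivity multiplied by oxygen concentration. A pause of several minutes restores the oxygen consumed by a reading, but sensitivity under thick pHEMA can creep upward as pulses accumulate. Closely spaced readings could thus suggest that root aeration improves by tens of percent daily.

Let each pulse contribute k percent. Over T minutes, readings spaced d minutes apart contribute kT/d percent altogether. For an allowance of E percent, it follows that d must be at least kT/E.

With k ≈ 0.1, T = 4,320 and E = 5, the minimum is about 86 minutes. She should read every 90 minutes, which still gives 16 points per daily cycle.

Because this scaling is tentative, she should first hold probes in protein-free solution at steady oxygen and temperature for three days, reading at least three hourly and three every 90 minutes. Regressing current magnitude, averaged over each pulse's final 5 seconds, against time gives k = 100 × slope × d / initial magnitude. A larger k calls for a proportionally longer interval.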